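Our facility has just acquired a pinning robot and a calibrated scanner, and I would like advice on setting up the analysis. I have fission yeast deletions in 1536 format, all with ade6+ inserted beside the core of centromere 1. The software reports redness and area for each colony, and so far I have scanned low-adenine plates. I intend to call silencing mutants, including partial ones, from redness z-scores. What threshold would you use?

I would base the calls on colony area from a new set of plates containing no adenine. A scanner measures pigment precisely, but it cannot tell whether a shift comes from silencing. Both readouts find severe defects. For intermediate phenotypes scored by eye, growth gives something like fourfold better enrichment for known silencing genes.

1. Have the robot print quadruplicates on PMG with and without adenine. The supplemented copy flags sick strains.
2. Include wild type, clr4Δ and sir2Δ. Scan after roughly five days at 32°C, when sir2Δ is distinguishable from wild type.
3. Use the controls to divide adenine-free areas into four bins: strong, intermediate, marginally increased and wild type.
4. Export the top two bins in full, with no redness filter and no allocation for pink colonies.
5. Bin redness too, and calculate known silencing genes divided by total strains for every bin of each readout. Extend the cutoff if known genes continue below it.

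The last step matters because the evidence for preferring growth is narrow, and automated colour measurement may perform differently. Confirm your calls by deletion PCR and RT-qPCR of native repeats.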